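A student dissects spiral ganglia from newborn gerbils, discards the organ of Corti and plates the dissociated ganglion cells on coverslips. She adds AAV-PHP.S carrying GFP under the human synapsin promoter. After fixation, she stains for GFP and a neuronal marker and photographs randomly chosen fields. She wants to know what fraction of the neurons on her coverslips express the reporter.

The usual approach counts only neurons, which can miss expression elsewhere. In neonatally injected gerbil cochleae, this vector can label most inner hair cells despite its promoter, calling for roughly 220 µm sections perpendicular to the modiolus.

Here, the hair cells were discarded with the organ of Corti, so ordinary counting is right. Each sampled neuron adds one to the total, N. Each also exceeding the GFP background of untreated cultures adds one to P. The expressing fraction is therefore P/N. Calculate it for each independent culture and report the mean and spread.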